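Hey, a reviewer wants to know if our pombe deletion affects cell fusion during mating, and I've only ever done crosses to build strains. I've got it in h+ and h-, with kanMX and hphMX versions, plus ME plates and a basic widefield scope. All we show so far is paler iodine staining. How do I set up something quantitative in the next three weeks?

Count fused and unfused mating pairs under your microscope. Paler iodine staining could reflect poor pairing, fusion or sporulation, and counting separates these. Double-drug plating won't, because pombe zygotes normally go straight into meiosis.

Set up wild type by wild type, mutant by mutant, and both mixed crosses, with matched auxotrophies. Grow cells to mid-log phase, wash three times in water, mix equal numbers, and spot 10 µl at about OD 5 on ME at 25°C. Image samples at 24 and 48 hours with a 60x or 100x objective, ideally using phase or DIC.

Score blinded images for single cells, paired cells with a wall between them, fused zygotes and asci. Fusion efficiency is zygotes plus asci, divided by those plus unfused pairs. Also report the fraction of cells that paired and of zygotes that sporulated. Aim for 200 pairs per cross on each of three days.

Use week one to pilot the timing, week two for replicates and week three for scoring. Request a fus1 deletion now as a fusion-defective control, and resuspend gently, since unfused pairs can separate.

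Calcofluor helps with ambiguous walls, while cytoplasmic GFP in one parent settles whether they fused. If pairs accumulate unfused, you have a fusion defect. Normal fusion with fewer pairs or spores tells the reviewer the problem lies elsewhere.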